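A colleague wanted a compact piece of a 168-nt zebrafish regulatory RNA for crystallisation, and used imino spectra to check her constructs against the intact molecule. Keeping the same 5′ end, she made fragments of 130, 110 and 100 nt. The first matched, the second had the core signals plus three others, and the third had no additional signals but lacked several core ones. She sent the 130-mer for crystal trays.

Extra peaks at 110 nt and missing peaks at 100 nt are opposite failures, and a native fragment may lie between them. The longer probably carries a leftover strand that mispairs, while the shorter has lost something essential. She should keep the 5′ end fixed and make every length from 101 to 109, because one nucleotide can decide the outcome and models will not reliably say which. If any show all core peaks and no others under the reference conditions, she should take the shortest, try trimming its 5′ end, and confirm by imino NOESY overlay.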